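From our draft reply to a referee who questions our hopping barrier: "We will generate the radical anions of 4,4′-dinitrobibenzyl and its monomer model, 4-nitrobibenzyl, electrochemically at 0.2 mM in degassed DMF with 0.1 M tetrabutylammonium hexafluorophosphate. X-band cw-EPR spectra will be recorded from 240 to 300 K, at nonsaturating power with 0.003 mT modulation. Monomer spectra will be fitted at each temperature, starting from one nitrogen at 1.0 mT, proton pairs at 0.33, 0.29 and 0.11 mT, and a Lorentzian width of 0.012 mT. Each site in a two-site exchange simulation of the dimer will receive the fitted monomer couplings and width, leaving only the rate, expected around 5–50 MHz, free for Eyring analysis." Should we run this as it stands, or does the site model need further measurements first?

My first concern is whether the monomer really represents one site. Strong coupling between the rings would delocalise the electron, while very weak coupling would make hopping too slow to see. A saturated two-carbon bridge in polar DMF should leave the charge localised, and the distant nitro group should barely alter its couplings. Solvation and ion pairing can shift the nitrogen splitting, but fitting the monomer in the same electrolyte at each temperature covers that.

Could the borrowed width bias the rate? Very slow hopping would disappear into that width, and very fast hopping would narrow the lines until the width mattered again. Here 0.012 mT is about 0.34 MHz, whereas even 5 million hops per second adds about 1.6 MHz of full lifetime width. The nitrogen splitting is 28 MHz, or about 180 million radians per second, so 50 million hops per second is still short of fast averaging. I am in the sensitive range, where slightly slower tumbling of the dimer should matter little. Modulation at a quarter of the intrinsic width is harmless too.

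More concentrated samples would give more signal but also more intermolecular exchange. Assuming a generous self-exchange constant of 10⁹ per molar per second, 0.2 mM contributes only 0.2 million events per second. That is 4% of the slowest expected rate, and the monomer width should absorb much of it.

That leaves the extent of reduction. More charge initially gives more radical anion, but weakly interacting nitro groups reduce at similar potentials, so pushing on produces diradical dianion, which could distort the fit. This is a matter of sample preparation and gives me no reason to doubt the site parameters.

I am fairly confident that the site model needs no further measurements. I would run it as planned, keeping the dimer electrolysis to low conversion so that the monoanion dominates the signal.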